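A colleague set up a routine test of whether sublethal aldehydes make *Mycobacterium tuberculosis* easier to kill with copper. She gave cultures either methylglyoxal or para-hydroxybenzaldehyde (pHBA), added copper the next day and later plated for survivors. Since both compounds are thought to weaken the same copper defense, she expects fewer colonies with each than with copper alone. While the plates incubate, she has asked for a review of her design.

The detail that stands out is that methylglyoxal went in a day before copper. On that schedule, she should expect more survivors than with copper alone. Methylglyoxal sensitizes when the two are added together. Her timing does suit pHBA, which sensitizes with a 24-hour lead and appears to protect without one. Both compounds seem to impair copper binding by the metallothionein MymT, but a common target does not imply a common schedule.

She should repeat the experiment as follows.

1. On day −1, dilute washed, declumped cells in Sauton's medium to an OD580 of 0.08, and dispense about 200 µL per well.
2. Give the pHBA wells 1.2 mM pHBA, and add nothing yet to the methylglyoxal wells.
3. On day 0, add CuSO4 at several concentrations around 30 µM, since the partially lethal dose drifts between runs. At that same moment, give the methylglyoxal wells a freshly diluted dose known to be nontoxic alone.
4. Carry untreated, copper-only and aldehyde-only controls for each schedule, with equal time in minimal medium.
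5. After 10 days at 37°C, plate from undiluted to about 10⁻⁶, so that a shift in either direction can be counted.
6. For every schedule and copper dose, compute I = log10(combination / aldehyde only) − log10(copper only / untreated). A negative value shows sensitization, and a positive one shows protection.

She can trust the sign if aldehyde alone leaves counts unchanged, copper alone leaves countable survivors and independent experiments agree. Counts below detection give only bounds, and every reported value needs its schedule beside it. Before calling either compound a nonsensitizer, she should compare both timings in one run.

These expectations rest on one virulent laboratory strain background in culture. The size of the protection and the lead time methylglyoxal needs to produce it are unknown, so her current plates are still worth counting as pretreatment results.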